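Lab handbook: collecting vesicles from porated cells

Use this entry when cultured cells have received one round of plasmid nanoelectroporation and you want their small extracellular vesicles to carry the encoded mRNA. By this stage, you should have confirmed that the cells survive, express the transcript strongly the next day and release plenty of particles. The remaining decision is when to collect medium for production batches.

The single poration matters, because loading may be brief. Vesicle mRNA can peak near 8 hours, before particle release, then fall despite strong expression.

1. Collect and replace medium every 4 hours from 0 to 32 hours, because waiting can hide the peak.
2. Measure particles (N) and DNase-treated transcript copies (M) in each interval's purified vesicles, because counts alone cannot show loading.
3. Track ΣM and ΣM/ΣN. Stop when intervals add many particles but few copies, because these dilute the batch.
4. Remeasure for each setup, because evidence for these timings is narrow.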